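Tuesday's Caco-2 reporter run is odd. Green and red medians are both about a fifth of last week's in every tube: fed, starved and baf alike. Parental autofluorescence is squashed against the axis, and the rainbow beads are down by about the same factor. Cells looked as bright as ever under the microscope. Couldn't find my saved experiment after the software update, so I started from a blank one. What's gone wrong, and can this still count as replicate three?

The blank experiment almost certainly loaded lower default detector voltages or gains. The beads fell by the same factor as the cells, so your reporter is fine.

It can count as replicate three if the reporter cells, especially the starved ones in green, sit clearly above background. Check compensation, which probably reset too, then normalise red/green to Tuesday's own fed control and note the settings change. Don't pool raw medians or just multiply by five. If the dim cells merge with the parentals or hit the axis, repeat it.

Your old voltages should be in the metadata of last week's FCS files. Re-enter them, confirm the beads return to their old positions, and export a template. If the settings already match, ask the core whether the update changed the scaling or calibration.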